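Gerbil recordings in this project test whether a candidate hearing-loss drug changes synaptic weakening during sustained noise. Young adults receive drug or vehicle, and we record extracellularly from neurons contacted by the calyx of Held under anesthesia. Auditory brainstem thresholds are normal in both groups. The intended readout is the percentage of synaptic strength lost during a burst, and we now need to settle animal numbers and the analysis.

1. **Pilot spontaneous rates and depression in untreated gerbils first.** Fast resting activity probably depresses synapses beforehand, hiding drug effects. The evidence is thin and comes from mice, where young C57BL/6J adults show much more depression than faster-firing 129S2 × C57BL/6J hybrids.

2. **Base animal numbers on the yield of quiet cells.** These are the most informative. Start with a 20 Hz cutoff and check it against your pilot. If they are rare, consider C57BL/6J mice.

3. **Present 400 ms of broadband noise at 80 dB SPL every 4 s.** A second burst 40–1280 ms later tracks recovery.

4. **Normalize maximum EPSP slope in the closing 50 ms to its pre-sound mean.** Slope avoids contamination by the spike.

5. **Graph this against resting rate, and analyze quiet and active cells separately.** Expect approximately (1 + fτ × resting rate) / (1 + fτ × evoked rate), with f the depletion per spike and τ the recovery constant. Active cells pull a pooled average toward one.

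6. **Compare both rates between treatments.** A drug that merely raises spontaneous firing can appear protective.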